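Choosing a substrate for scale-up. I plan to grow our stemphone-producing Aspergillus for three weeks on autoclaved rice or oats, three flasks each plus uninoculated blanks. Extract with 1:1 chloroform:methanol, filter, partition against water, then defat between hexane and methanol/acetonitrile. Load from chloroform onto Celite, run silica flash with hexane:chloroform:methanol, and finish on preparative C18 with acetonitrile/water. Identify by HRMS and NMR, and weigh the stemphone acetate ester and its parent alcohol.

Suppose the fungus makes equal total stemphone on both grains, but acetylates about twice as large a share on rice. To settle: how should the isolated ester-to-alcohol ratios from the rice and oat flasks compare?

Let's follow an ester molecule out of the flask. First it meets chloroform and methanol. Could an esterase strip its acetate? Autoclaving has already destroyed the grain enzymes, and the solvent should quickly disable the fungal ones. It then sits in methanol, crosses silica and waits in aqueous acetonitrile. Erasing a twofold difference would take extensive cleavage, but an ordinary acetate survives these near-neutral, room-temperature steps well. Nothing here is a plausible acetylating agent for the alcohol, either.

At the defatting step, our molecule meets more oil if it came from oats. Could that carry the less polar ester into hexane? Perhaps a little, but both compounds are heavily oxygenated and should strongly favour methanol/acetonitrile. We would need large, selective losses to upset the comparison, and the remaining recovery differences should be similar for both grains.

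So we should isolate a clearly higher ester-to-alcohol ratio from rice, with similar combined molar yields. Doubling the acetylated share more than doubles the ratio, because the alcohol falls as the ester rises. For illustration, 10% on oats and 20% on rice gives a 2.25-fold difference, while 30% and 60% gives 3.5-fold. If we want the ester, we scale up on rice.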